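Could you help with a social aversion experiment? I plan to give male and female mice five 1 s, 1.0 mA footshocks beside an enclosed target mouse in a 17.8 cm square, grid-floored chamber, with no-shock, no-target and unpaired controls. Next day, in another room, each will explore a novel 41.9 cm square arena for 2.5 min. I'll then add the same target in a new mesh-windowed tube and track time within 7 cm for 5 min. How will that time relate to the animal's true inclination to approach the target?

The main thing I'd consider is whether fear of the shock chamber carries into the test. Five 1.0 mA shocks give strong conditioning, and a mouse that freezes far from the tube would score as avoidant whatever it felt about the target.

To distort the result, though, freezing would have to occupy a substantial part of the five minutes. You have changed the room and the target's enclosure, moved to an arena with over five times the floor area, and allowed time to settle. That leaves the target as the main reminder of the shocks. Some initial wariness is plausible, but crossing the arena takes only seconds. General fear should also appear in your no-target and unpaired groups, so it would not explain a deficit confined to paired mice. Freezing that begins when the target appears is part of the learned response you want to measure.

Time within 7 cm should therefore be a good index of inclination to approach, and less time in paired mice than in shocked controls of the same sex can be read as learned social aversion. I'd run it as planned, using your tracks from the first 2.5 minutes to confirm that the groups move comparably.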